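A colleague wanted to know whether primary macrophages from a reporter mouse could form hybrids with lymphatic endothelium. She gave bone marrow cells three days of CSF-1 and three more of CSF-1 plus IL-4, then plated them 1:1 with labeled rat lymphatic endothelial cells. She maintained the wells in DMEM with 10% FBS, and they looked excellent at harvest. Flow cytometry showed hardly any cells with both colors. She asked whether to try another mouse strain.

She should change the medium before changing mice. Continuous serum nearly abolishes fusion even in capable cells. After one night of attachment in 10% FBS, she should rinse three times with DPBS lacking calcium and magnesium, then culture for five days in low-glucose DMEM supplemented with 10 mg/mL fatty-acid-free, low-endotoxin albumin, omitting serum and growth factors. One well should stay in serum as the negative control. With differentiated marrow cells, roughly a tenth of endothelial-labeled cells may become double-positive. Imaging must then distinguish multinucleated hybrids from macrophages that have eaten dying neighbors.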